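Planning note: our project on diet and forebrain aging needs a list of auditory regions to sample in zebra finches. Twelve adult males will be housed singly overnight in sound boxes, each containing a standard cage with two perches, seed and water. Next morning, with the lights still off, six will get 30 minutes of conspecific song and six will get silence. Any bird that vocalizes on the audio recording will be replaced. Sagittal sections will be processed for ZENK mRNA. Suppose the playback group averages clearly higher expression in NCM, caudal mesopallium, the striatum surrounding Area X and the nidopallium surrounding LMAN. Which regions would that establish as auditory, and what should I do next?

ZENK mRNA rises within minutes and peaks at around half an hour, so our sections will sum whatever the birds heard and did during playback. A night of isolation is long enough for handling-induced message to decay, and replacing vocalizers removes singing and calling. What we still need to ask is whether hearing is the only remaining difference between groups.

Song can also rouse a male into hopping, turning or flapping without making a call, and a cage with two perches gives him room. Darkness should suppress much of that, but it does not guarantee stillness, and the silent controls may simply stay asleep. Against such a low baseline, a few minutes of movement could matter. If just two of six playback birds reached four times baseline, the group mean would double. Audio might catch landings, but would miss quieter movements.

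That possibility does not weigh equally on all four regions. NCM and caudal mesopallium receive input through the field L auditory pathway, so induction there has a direct anatomical explanation. The striatum around Area X and the nidopallium around LMAN lie in anterior territory associated with body movement, precisely where we would expect this confound to appear. Spillover from the song nuclei is unlikely in birds that did not sing, and uniform staining variation would not explain a regional pattern. More birds alone would only sharpen a difference whose cause remained ambiguous.

We can confidently list NCM and caudal mesopallium as auditory. The two anterior regions remain unestablished, because movement is a real, though unproven, risk. Next, we should run the playback with infrared video and compare ZENK between song and silence birds that stayed equally still, adding those regions only if their elevation persists.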